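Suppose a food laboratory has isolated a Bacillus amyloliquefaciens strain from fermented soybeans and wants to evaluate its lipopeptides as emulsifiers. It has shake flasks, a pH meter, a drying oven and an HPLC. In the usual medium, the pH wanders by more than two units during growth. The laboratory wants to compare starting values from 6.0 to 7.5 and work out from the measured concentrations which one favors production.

A measured titer is everything made so far minus everything lost. For product concentration P, dry biomass concentration X, specific production rate q and loss rate L, this gives dP/dt = qX − L.

First, q can depend on both pH and buffer identity. If acidic flasks receive MES and neutral flasks receive MOPS, the two influences change together and cannot be separated. The error can be large, since 100 mM MES can depress B. subtilis mycosubtilin around sixfold relative to MOPS. Blending makes the buffer uniform but risks lowering q everywhere. It follows that the series should contain MOPS alone. Use 100 mM (20.9 g/L free acid), set each complete medium's pH at growth temperature, and filter-sterilize. Include pH 6.5 and a flask set without buffer.

Second, this choice costs some pH stability. The fraction of buffer in the base form is f = 1/(1 + 10^(pKa − pH)). Differentiating Cf with respect to pH, where C is total buffer concentration, gives the capacity 2.303 × C × f × (1 − f). With pKa 7.2, that is about 13, 32, 55 and 51 mM per pH unit at pH 6.0, 6.5, 7.0 and 7.5. The slight extra drift at 6.5 is worth accepting, but maintaining 6.0 calls for automatic titration.

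Third, q and L change over time, so rankings can reverse. Surfactin may build mainly after 48 hours, while mycosubtilin can fall in stationary phase. Measure pH, X and each P every 12 hours for 72 hours or until titers stop rising, whichever is later.

Finally, estimate net specific productivity as ΔP/(mean X × Δt). Weigh it alongside titer, product ratio and the pH curves to choose pH and harvest together.

MES suppression is not established for this isolate. Test any second buffer against MOPS at equal starting pH. If yields differ, grow pH-controlled cultures with and without it to distinguish inhibition from drift.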